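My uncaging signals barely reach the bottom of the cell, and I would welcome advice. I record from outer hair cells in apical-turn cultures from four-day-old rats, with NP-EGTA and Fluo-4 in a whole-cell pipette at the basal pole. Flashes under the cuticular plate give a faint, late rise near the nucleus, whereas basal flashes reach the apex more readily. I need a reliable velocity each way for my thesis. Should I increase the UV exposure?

Change how you load before adding UV. Your weak signals are travelling toward a reservoir of unphotolyzed NP-EGTA, which probably captures Ca²⁺ as it arrives. That mechanism is inferred, but patching can make one direction look about twice as fast as the other. A longer flash risks saturating the dye, and a mid-cell pipette would still sit in the path.

Run your next cultures with no electrode. Put them in DMEM containing sulfinpyrazone at 250 µM and the AM esters of NP-EGTA and Fluo-4 at 20 µM apiece. After 40 minutes at 37°C, rinse in three changes of L-15 and go directly to room-temperature imaging.

Deliver roughly 5 ms of UV to a 5 µm spot at either end, using more only if the distant end stays silent. Normalize the fluorescence change to baseline, then read velocity from the gradient of distance against half-rise time.

You will give up known concentrations, so pair similar responses from cultures loaded together. Claim a directional difference in your thesis only if it survives in these intact cells.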